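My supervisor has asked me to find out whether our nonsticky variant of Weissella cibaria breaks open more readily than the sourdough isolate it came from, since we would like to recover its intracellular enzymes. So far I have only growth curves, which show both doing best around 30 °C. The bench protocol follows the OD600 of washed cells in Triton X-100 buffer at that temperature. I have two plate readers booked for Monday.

I should make detergent-free buffer at 37 °C a central comparison, within a grid of 30 °C and 37 °C, each with zero or 0.05% Triton. Our protocol could hide a real difference by permeabilizing both strains' membranes, while cooler plain buffer might barely lyse either.

I will spread three independent cultures per strain across that grid, read every 15 minutes, and ask where the gap in percentage turbidity loss exceeds culture variation. I am borrowing from limited lactococcal evidence, so I must verify that warming helps Weissella lyse and that any gap repeats.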